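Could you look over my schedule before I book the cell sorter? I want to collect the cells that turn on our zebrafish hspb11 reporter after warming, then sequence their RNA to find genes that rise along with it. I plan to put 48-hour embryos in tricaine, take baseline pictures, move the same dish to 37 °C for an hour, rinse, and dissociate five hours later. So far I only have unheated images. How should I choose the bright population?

Take the tricaine out of the heating step before you think about gates. Warming seems to drive this reporter by making muscle overactive, and an ordinary anesthetic dose during that single hour is enough to prevent induction. On your schedule, the brightest cells would probably just be those with high baseline expression, and you would pay to sequence a sample lacking the response you want.

Start with an imaging pilot.

1. Use siblings for baseline pictures, so that the embryos intended for induction enter the heat able to move.
2. Prepare warmed, unwarmed, warmed with tricaine and unwarmed with tricaine dishes, each holding 20–30 embryos. Use roughly 640 μM for the treatment hour.
3. Apply your 37 °C pulse and verify that the drug-free embryos become more active. Rinse all dishes afterward.
4. Wait 4–5 hours, anesthetize for imaging, and measure identically oriented trunks.
5. Calculate warmed mean over unwarmed mean separately for the two drug conditions. Proceed when the drug-free ratio is clearly above one. The other should remain close to one.
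6. Inspect birefringence with polarized light, since muscle injury would complicate your gene list and the reporter cannot diagnose it.

For the sort itself, heat without anesthetic and immobilize only at collection. Set the bright gate against identically handled unwarmed siblings. Compare matching cell types between treatments, since both muscle and notochord can contribute fluorescent cells.

Be careful about calling the resulting genes direct temperature targets, as some may follow contraction. The anesthetic effect is known from reporter microscopy under a narrow set of conditions, and it does not tell us how endogenous transcripts behave or rule out Hsf1. Test your leading candidates by quantitative PCR across the same four conditions, adding a second means of paralysis if you want to claim that activity controls them.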